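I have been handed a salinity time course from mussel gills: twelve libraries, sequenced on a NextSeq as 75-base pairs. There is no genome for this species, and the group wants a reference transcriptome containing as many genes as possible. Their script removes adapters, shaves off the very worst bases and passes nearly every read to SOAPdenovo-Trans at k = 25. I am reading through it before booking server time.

Keeping nearly everything would suit Trinity or Trans-ABySS, but with this assembler and k-mer it could cost me about half my BUSCO recovery. Leftover errors or adapters probably disrupt its graph, though that is unproven.

If we stay with SOAPdenovo-Trans, I will correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Correction alone won't do. I should warn the group that a quarter of the reads may go, and that this is no reason to relax the settings.

Trinity would be my default, so I want it as a benchmark. On strictly filtered reads, SOAPdenovo-Trans can equal or beat its completeness at k = 21 or with several k-mers, so I will try both, watching contiguity and accuracy in the latter.

Q15 is only a starting point, supported by plant data with longer reads than ours. I will therefore assemble the same libraries under both trimming regimes and compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back.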